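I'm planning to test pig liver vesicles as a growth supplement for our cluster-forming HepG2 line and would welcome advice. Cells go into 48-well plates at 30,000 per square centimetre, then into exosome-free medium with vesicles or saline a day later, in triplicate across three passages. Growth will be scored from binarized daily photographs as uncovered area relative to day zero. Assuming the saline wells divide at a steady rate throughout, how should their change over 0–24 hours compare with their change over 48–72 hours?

I first need to work out what steady division does to empty space. At this density I'd estimate roughly 10% starting coverage. With a doubling time near 48 hours, daily coverage would run 10, 14, 20 and 28%. Uncovered area relative to day zero would then fall about 5 points in the first interval and 9 in the last, well short of confluence.

But does area per cell cancel on normalising? Day-zero cells are fairly scattered, whereas later ones are packed into clusters, so it won't cancel fully. To erase the difference, each new cell would have to add only half as much area by the third day. Even if clusters grew as domes, with footprint scaling as cell number to the two-thirds power, the later drop would be roughly 1.6 times the earlier one. Residual spreading after plating could narrow that further, although much of it should precede the first photograph.

I therefore expect a larger fall over 48–72 hours, roughly one and a half to two times the early fall, without any acceleration in division. I would check endpoint nuclear counts before interpreting a vesicle effect as proliferation, since altered packing would also change the area.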